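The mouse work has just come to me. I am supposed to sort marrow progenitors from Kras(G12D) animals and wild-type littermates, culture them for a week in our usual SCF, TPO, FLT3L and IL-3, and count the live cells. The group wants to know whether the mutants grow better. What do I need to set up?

One cocktail could mislead me. Human iPSC-derived blood progenitors with heterozygous KRAS(G13C) cycle more and die less than isogenic controls in SCF/FLT3L, yet yield fewer cells than controls with IL-3. Findings vary between labs, and mine are primary mouse cells with another allele, so I will assume neither direction and check for myself. I will plate both genotypes in SCF/FLT3L, SCF/FLT3L/IL-3 and our usual mix, measure viable counts, EdU uptake and Annexin V/7-AAD in three independent experiments, and give the group one answer per medium.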